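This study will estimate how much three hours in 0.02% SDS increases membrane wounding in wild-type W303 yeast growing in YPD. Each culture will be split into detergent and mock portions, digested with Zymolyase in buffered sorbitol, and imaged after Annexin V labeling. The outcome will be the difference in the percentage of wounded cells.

Because the cells are digested before labeling, bud scars will carry Annexin V even in the mock portion, and scoring every patch would overstate wounding. All samples will therefore be counterstained with Calcofluor white. Patches on chitin rings will be excluded. Every other patch will qualify, including those on chitin spots, which accompany SDS damage. We will record how often mock cells show scar signal and verify that their patches lie mostly on rings. The primary result will be the percentage of cells with a qualifying patch under SDS minus that under mock treatment.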